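A method that recognises its target by one feature will count anything lacking that feature as absent. The Mac-2 stain, often taken to show all macrophages in arterial plaques, marks only those bearing galectin-3. Their share falls as disease advances, so the worst plaques are undercounted most, and the benefit of a treatment can disappear.

Sequencing can fail similarly. Field isolates of a cattle mycoplasma often carry a second, divergent version of an antibiotic's target gene, which reference-strain primers do not amplify. Mutations confined to it are missed, and susceptibility is overstated. In both cases, exposing the gap takes independent evidence, from a broader stain or a growth test.

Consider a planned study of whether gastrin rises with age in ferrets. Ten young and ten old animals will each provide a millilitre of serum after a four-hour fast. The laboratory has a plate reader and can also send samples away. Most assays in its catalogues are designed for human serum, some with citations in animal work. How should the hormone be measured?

Human gastrin corresponds to the reference gene, and ferret gastrin to a version that may escape detection. If it does, old and young could read alike despite a real increase. This is conjecture for ferrets, but one human ELISA published for mice misses even established mouse hypergastrinaemia. Unlike the stain and the primers, it has no proven explanation, so simply choosing another antibody offers no assurance.

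Select the assay by testing animals whose state is independently known. Obtain sera from about four ferrets on sustained, strong proton pump inhibition, with acid suppression confirmed, and four matched controls. Run these in addition to spikes and serial dilutions, keeping study aliquots unthawed at −80 °C. If a kit cannot clearly separate the controls, replace it with a radioimmunoassay shown to detect raised gastrin in this species.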